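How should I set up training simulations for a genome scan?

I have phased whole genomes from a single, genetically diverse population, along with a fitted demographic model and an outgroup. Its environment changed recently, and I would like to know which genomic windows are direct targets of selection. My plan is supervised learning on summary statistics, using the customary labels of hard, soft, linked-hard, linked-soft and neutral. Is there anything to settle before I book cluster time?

Accepted answer: Settle the labels first, because they matter most. The customary simulations run every sweep to fixation, whereas recently favored alleles may be only partway there. You might hope their leftover diversity would earn them a soft label, but that is uncommon. Partial hard sweeps mostly get labeled linked, even in the exact center of the window, plausibly because a frequent haplotype on a varied background looks like a completed sweep's shoulder. You would treat real targets as bystanders.

1. Extend your five labels to nine with partial hard, partial soft, linked partial hard and linked partial soft. Begin with about 2,000 replicates each under your fitted model.
2. Divide every region into 11 subwindows. The selected site goes in the central one for sweep labels and in a randomly chosen flank for linked labels.
3. Sample partial sweeps' final frequencies from Uniform(0.20, 0.99), and let soft sweeps begin at frequencies up to 0.20.
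4. Impose your real missing-site masks, and swap ancestral and derived states at your estimated error rate.
5. Calculate diversity, frequency-spectrum and linkage statistics, plus summaries of iHS and SAFE, which your phasing permits. Do not rely on iHS alone, since it localizes sweeps poorly.
6. Normalize each statistic across the subwindows, stack related statistics in neighboring rows, and train a convolutional network.
7. Train a five-label baseline too. Score both on held-out replicates of all nine kinds, without merging types or positions in the confusion matrices.

You should get back most partial hard sweeps and sacrifice little on the original labels. Some will still be confused with neighboring windows, and perhaps half of partial soft sweeps will be mislabeled.

Reports from different groups disagree, so let step 7 decide whether this holds for your population. In real genomes, also consider balancing selection and introgression before accepting a partial call.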